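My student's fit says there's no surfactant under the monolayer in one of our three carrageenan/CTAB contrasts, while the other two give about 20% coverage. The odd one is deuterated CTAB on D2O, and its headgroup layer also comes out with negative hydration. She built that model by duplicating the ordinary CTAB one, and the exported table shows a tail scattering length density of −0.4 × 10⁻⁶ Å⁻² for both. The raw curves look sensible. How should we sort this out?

The deuterated model has almost certainly kept the hydrogenous tail value when it was duplicated. A scattering length density (SLD) of −0.4 × 10⁻⁶ Å⁻² is right for ordinary CTAB tails, but deuterated ones should be about +7 × 10⁻⁶ Å⁻². With tails that should nearly match D2O modelled as strongly contrasting, the fit compensates by removing the surfactant underneath and pushing hydration to an unphysical value.

I'd go through it with her in this order:

1. Confirm the value in the model itself, in case only the export is wrong. Correct it in both the monolayer and the underlying layer, and make sure it isn't still linked to the ordinary CTAB parameter.
2. Check the bottle. CTAB-d33 has only the chain deuterated, whereas d42 also has a deuterated headgroup, whose SLD will need changing too.
3. Look over everything else that was copied, including the solvent SLD, scale factor and background. Carrageenan's SLD also varies with the solvent because its hydroxyl hydrogens exchange.
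4. Before refitting, simulate this contrast using the structure from the other two. If it lands close to the data, you have your explanation.
5. Fit all three together with shared thicknesses, coverage and hydration, starting from the good fits. Keep hydration between 0 and 100%, and constrain the monolayer to equal numbers of heads and tails.

Even after the correction, this contrast alone will say little about the 20% coverage, because deuterated surfactant is almost invisible in D2O. A broad uncertainty that includes zero would be no contradiction. Its main value is in locating the carrageenan, while the other two determine the surfactant.

If hydration still runs to its limit, check whether the headgroup layer is too thin to hold the required volume, and only then suspect a difference between samples. There's no reason to remeasure at present. For future models, have her calculate SLDs from scattering lengths and molecular volumes, and plot each profile before fitting.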